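To measure plasma proteins from a drop of blood, people let it separate along a glass-fibre strip and cut out some plasma. That zone looks uniform, yet for unknown reasons it yields most protein beside the red cells. Cutting different strips at different positions therefore creates differences between samples.

My takeaway is that unlike portions of something apparently uniform can imitate a change in all of it.

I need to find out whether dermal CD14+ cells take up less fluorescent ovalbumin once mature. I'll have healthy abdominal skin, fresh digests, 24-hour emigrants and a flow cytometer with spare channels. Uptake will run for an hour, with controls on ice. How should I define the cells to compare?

The CD14 gate is my uniform-looking zone, and migration does the cutting. If avid feeders stay in the tissue, average uptake will drop without any cell changing, and I'd blame maturation.

The cut can fall between CD1c− macrophages, which remain, and CD1c+ dendritic cells, which leave. I can't control where it falls, as I could with scissors, so I must match it by staining. After excluding autofluorescent cells, I'll measure uptake in CD14+CD1c+ cells from both preparations, counting dim positives against fluorescence-minus-one controls. Published experience is mixed, so I'll also digest the cultured dermis to check that the CD1c− cells really stay there.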